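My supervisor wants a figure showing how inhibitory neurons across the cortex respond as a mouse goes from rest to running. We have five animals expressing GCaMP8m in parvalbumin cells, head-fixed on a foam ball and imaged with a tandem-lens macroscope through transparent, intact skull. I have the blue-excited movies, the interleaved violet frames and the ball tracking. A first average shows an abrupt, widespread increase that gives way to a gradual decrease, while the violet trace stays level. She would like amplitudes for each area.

Before measuring amplitudes, I need to know what this rig records when the fluorophore cannot sense calcium. GFP seen through the skull can brighten abruptly at running onset and then fade, because blood in the light path changes how much light gets through. Speed is therefore no proof of neural origin. Neither is my level violet trace, since 405 nm light differs in absorption and depth of penetration.

First, I will ask whether new animals can have glass in place of the dorsal skull. I would expect that to remove most of the early artifact and leave the late fade. Our present five need controls with intact skulls regardless.

Second, and most important, I will image mice expressing only GFP in parvalbumin cells, matching the surgery, macroscope settings and ball. Any drugs our indicator mice received must be matched too.

Third, both groups will go through one script, with the same correction. I will use ΔF/F = (F − F0)/F0, taking F0 from the preceding rest, and compare onset-aligned averages by area at similar speeds.

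Fourth, I will check the corrected GFP averages in an early and a late window. Residuals could plausibly reach a few percent, but I need our own figure. The evidence that violet correction fails is thin, so flat traces would justify keeping it. Any correction I fit to GFP mice must also work on held-out animals.

Fifth, I will plot indicator minus GFP, bootstrapping mice before onsets. Unequal brightness and background make this approximate, so I will claim responses only where they clearly exceed the control.

Finally, I will favor movement-matched contrasts with another cell type, which should share much of the artifact, and verify the main result in somata with two-photon imaging.

For now, my legend will say that fluorescence rose and then fell, that hemodynamics could produce this despite correction, and that the neural share is unknown.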